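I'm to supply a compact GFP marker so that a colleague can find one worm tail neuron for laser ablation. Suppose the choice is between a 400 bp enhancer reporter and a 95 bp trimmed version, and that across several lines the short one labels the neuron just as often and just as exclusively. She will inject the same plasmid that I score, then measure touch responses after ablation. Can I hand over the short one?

Yes. The time to distrust trimming is when I want to conclude that the removed DNA is unnecessary to the enhancer. With twk-16, a core lacking both flanks still gives dim DVA labeling among many other neurons, even though replacing those flanks at their original length shuts expression off. A claim about required sequence would therefore call for substitutions too.

My colleague, however, will be using the very plasmid I score, and it keeps both properties she relies on, frequency and specificity. Whatever a flank substitution did, it wouldn't alter how this plasmid performs. I have no reason to build one.

I'll document the ordinary comparison, with lines picked by the co-injection marker and separate counts for her neuron and for other cells. With the plasmid map I'll include a note to preserve the promoter, spacing, junctions and orientation, since the scores apply to that arrangement. I'll describe it as a 95 bp marker for this neuron and send her the short plasmid.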